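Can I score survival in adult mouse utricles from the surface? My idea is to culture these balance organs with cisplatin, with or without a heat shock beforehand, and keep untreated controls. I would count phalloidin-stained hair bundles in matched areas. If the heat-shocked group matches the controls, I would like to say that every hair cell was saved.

Best answer: Your claim concerns whole cells, but you would count only their tops. In newborn CD-1 mouse cochlear explants, cisplatin leaves just under a tenth of outer hair cells with bundles but no detectable bodies. That isn't established for adult utricles, where it could fake complete rescue. Stain a few utricles per group with phalloidin, anti-myosin VIIa for bodies and a nuclear dye, then focus down and score the fraction of bundles without bodies. If it is similar across groups, keep your bundle comparison. If it differs appreciably, try requiring both parts in every group.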